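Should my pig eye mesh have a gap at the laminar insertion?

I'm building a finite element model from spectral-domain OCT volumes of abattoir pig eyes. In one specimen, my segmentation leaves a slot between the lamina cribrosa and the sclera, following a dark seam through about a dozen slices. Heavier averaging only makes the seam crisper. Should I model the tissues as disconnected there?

**Best answer**

Image that seam with polarization-independent OCT before disconnecting anything. Scleral collagen is birefringent, so it can return light in a polarization that a conventional scanner cannot detect. The resulting false gap can run through many slices, show en face, and sharpen with averaging.

Borrow a system with polarization-diversity detection, equalize the reference powers, and collect closely spaced scans. Use the two complex outputs to build A = |E1 + E2|² and B = |E1|² + |E2|². Identify your seam in A first, so you know you are in the right place. Now open the same slice in B, and compare the en face views as well. If tissue bridges the slot in B, keep the mesh connected. If the slot stays dark and nothing shadows it, you have support for a real break.

If you can't borrow one, name your scanner, describe a possible defect with birefringence artifact not excluded, and solve the model both ways. Tilting the eye may raise suspicion if the seam changes, but that check is unvalidated and an unchanged seam proves nothing. The limited evidence is from human eyes, so don't assume a rate for pigs.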